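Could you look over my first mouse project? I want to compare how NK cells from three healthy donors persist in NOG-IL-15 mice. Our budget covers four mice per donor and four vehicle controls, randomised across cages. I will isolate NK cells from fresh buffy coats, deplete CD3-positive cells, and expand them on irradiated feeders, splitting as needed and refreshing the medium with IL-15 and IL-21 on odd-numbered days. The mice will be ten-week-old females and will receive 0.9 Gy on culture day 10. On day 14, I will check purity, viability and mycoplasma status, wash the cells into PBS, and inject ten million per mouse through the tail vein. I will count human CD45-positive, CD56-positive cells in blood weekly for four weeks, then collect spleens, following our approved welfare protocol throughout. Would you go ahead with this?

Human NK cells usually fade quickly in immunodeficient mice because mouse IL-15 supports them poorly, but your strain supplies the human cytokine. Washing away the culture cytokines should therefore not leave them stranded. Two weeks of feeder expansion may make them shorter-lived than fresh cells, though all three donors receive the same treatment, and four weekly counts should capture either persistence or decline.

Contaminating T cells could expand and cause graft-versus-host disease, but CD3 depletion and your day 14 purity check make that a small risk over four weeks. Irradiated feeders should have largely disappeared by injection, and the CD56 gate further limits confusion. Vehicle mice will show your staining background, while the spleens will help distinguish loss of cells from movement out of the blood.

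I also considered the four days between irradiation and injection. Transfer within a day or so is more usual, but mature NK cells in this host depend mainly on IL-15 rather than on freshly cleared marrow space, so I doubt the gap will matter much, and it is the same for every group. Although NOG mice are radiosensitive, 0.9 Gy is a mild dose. With only four mice per donor, though, I should also ask whether the injection could cost you animals before the first bleed. General principles would not single this out, but there is experimental evidence that NK cells kept in cytokines until harvest can make mice lose weight within two days. The loss is usually temporary, yet some donors cause severe reactions, especially after irradiation. One group could therefore reach welfare limits while the others remain intact. Neither CD3 depletion nor a PBS wash should be relied on to prevent this.

I would move all three cultures into cytokine-free medium on day 12, after washing, and leave them there until you count and inject on day 14. Rested cells tend to be better tolerated and still persist in IL-15 hosts. Support for this is limited and results differ between laboratories, so start with one mouse per donor and an irradiated vehicle control, weighing them daily. Inject the remainder if weights hold through 48 hours.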